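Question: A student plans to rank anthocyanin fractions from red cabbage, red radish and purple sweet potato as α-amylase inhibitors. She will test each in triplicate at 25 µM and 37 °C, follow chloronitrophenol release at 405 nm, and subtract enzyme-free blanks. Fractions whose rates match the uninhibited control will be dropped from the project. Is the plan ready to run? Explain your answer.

Model answer: The plan treats equal rates of colour formation as equal rates of reaction, although each well contains a different mixture. A mixture can add colour of its own, and it can also alter how strongly the product absorbs. Subtracting a well in which no product forms corrects only the first effect.

If her fractions intensify the product's colour, a slowed reaction could match the control, and she would discard an inhibitor. Black carrot anthocyanins, even after HPLC, can inflate blank-corrected rates enough to conceal inhibition. Enhancement by co-purified compounds is only a proposed cause, however, and laboratories report mixed results. Purified blackcurrant anthocyanins show their inhibition readily, so for her plants masking is a suspicion to test.

She can run the screen, but must confirm null results without light before dropping or ranking anything. In a calorimeter at 37 °C, she should inject enzyme to about 5 nM into 1 mM substrate, with and without 100 µM anthocyanin. An inhibitor gives less initial power and takes longer to release a similar total heat. She should repeat at 25 µM to exclude a dose effect, and rank by calorimetry if it alone shows inhibition there.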